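When does a buffer stop being a bystander? Consider the copper enzymes that chop up polysaccharides. For some, ordinary phosphate buffer slows the step that switches them on and makes them fail sooner when supplied with peroxide. You get less product and blame the enzyme, though its starting rate may look normal.

Or take PAI-1, a protease inhibitor kept in concentrated ammonium sulfate to preserve it. Challenge it with copper in that solution and it seems resistant, possibly because the salt stabilises it or weakens copper binding. The chemistry differs, but both results are shaped by a plentiful ingredient included only for support.

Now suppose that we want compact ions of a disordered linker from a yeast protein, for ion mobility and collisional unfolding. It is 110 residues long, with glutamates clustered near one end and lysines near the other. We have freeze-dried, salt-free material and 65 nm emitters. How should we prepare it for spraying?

Whatever buffer we choose will outnumber the protein thousands of times over, so it too may participate. It takes the place of the phosphate or sulfate, and the property at risk is the attraction between the clusters. If that attraction compacts our linker, screening will cost us the ions we want.

That is what happens in a disordered protein compacted by oppositely charged ends: added salt, even ammonium acetate, gives extended ions of higher charge, overwhelming any compaction by sodium adducts. For this linker we must check.

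Dissolve it in 20 mM ammonium acetate with no NaCl, and prepare a 100 mM comparison. At matched settings, compare intensity-weighted distributions over all charge states. If the dilute sample is more compact, take your low-charge precursor from it.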